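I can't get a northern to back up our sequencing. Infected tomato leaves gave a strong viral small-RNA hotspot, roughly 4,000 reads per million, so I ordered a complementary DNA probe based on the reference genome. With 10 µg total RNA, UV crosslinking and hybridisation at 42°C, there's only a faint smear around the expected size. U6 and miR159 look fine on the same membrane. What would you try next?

First, compare your probe with the actual hotspot reads. It must be complementary to the dominant strand, which may be the antisense one, and your isolate may differ from the reference enough to weaken binding. Redesign against the commonest read if necessary. If the reads are staggered across a wider region, pool three to five probes covering it.

Then repeat with EDC crosslinking on neutral nylon, at 60°C for one to two hours, which often improves small-RNA detection considerably. Run the gel in MOPS buffer, load 20–30 µg, hybridise at 37°C and wash gently in 2× SSC with 0.1% SDS. Your controls show that the blot basically works, but both are abundant, so they say little about sensitivity. The smear could be a weak mixture of 21, 22 and 24-nt species.

Include uninfected leaf RNA and about 0.1, 1 and 10 fmol of synthetic target RNA, ordered with a 5′ phosphate because EDC needs it. Weak standards point to the probe or conditions, and an LNA probe is then worth trying. Strong standards with a faint sample suggest that ligation bias exaggerated the hotspot, which is common.

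In that case, use a hydrolysed riboprobe spanning several hundred viral bases to confirm the overall siRNA population, and check the hotspot with randomised-adapter libraries.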